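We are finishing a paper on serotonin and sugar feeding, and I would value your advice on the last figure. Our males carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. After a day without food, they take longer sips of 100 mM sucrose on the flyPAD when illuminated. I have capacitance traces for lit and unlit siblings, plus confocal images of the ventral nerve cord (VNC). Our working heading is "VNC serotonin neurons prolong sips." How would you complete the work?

Your longer sips arise from light acting on whichever Trh-Gal4 cells have lost Gal80. Most are in the VNC, but this flip-out can also label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells match sugar-responsive neurons in position, so your heading could credit the cord with a brain effect. Cord images cannot settle that.

1. Start with the brains of several males of the exact behavioral genotype. Stain for mVenus and serotonin, and count labeled SEL and PLP cells. Assume they are included until you see otherwise.

2. Run full Trh-Gal4 and the brain-restricted tsh-Gal80 version beside your intersection. The two restricted genotypes may share brain cells, so they cannot be treated as complementary halves.

3. Test fed and 24-hour-starved flies. Give two seconds of light on food contact, because VNC serotonin slows locomotion. Titrate intensity, keep your unlit siblings, and add illuminated genetic controls.

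4. Analyze sip durations and inter-sip intervals separately. For roughly normal data, divide the mean difference by the pooled standard deviation to obtain Cohen's d. Otherwise report Cliff's delta, P(test > control) − P(test < control).

5. Compare directions across genotypes and hunger states. Even if broad brain activation shortens sips while yours lengthens them, you have not located the effect. A few brain cells can oppose the larger population.

6. If imaging confirms those cells, write, "Activating Trh/tsh neurons, including VNC cells and a few SEL and PLP cells, prolongs sips in starved males."

To go further, activate SEL neurons selectively, or eliminate the brain expression and retest. Your original heading is justified only if the effect persists with brain expression demonstrably gone. Avoid crediting SEL prematurely, too. Its identification rests on position alone, and its role in lengthening sips is still a hypothesis.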